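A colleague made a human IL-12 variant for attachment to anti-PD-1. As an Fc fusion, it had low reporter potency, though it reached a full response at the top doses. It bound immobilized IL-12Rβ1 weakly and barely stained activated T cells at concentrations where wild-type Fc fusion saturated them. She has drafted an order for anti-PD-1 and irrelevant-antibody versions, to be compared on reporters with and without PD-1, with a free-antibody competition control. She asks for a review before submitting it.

The order can go in as written. Picking a variant for its low potency and weak affinity causes trouble when the protein still binds whole cells through the other receptor chain. In that case it already has an anchor, and the antibody contributes little. Her T cell staining rules that out. The variant has lost attachment to cells carrying the complete receptor, and its response at the top doses shows that it can still signal. This is the kind of defect an antibody can make up for, so there is no reason to reopen the selection.

Her planned comparison is the right next experiment. She should use dilutions wide enough to cover both wild-type potency and that of the untargeted variant, then report the irrelevant fusion's EC50 over the anti-PD-1 fusion's EC50. Successful targeting will give a value well above one on PD-1-positive reporters, falling as free antibody is added, and close to one on the negative line. The size of the gain will come from those curves.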